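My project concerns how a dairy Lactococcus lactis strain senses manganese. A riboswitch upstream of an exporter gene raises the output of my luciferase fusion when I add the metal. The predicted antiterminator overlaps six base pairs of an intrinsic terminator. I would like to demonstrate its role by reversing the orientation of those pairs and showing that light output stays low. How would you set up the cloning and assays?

Work up to six gradually. A terminator can start leaking after about four reversals near its loop, even with every pair, its GC content and its U-tract retained. Reversing all six might therefore give constant light and make a correct model look wrong.

Clone mutants carrying one, two, three and further reversals, counting separately from both ends of the overlap. Crucially, clone each again, along with the wild type, without the aptamer and upstream antiterminator strand.

Assay the complete leaders with and without added manganese. For each truncated leader, divide its background-subtracted luminescence by that of a matched terminator-free fusion, also background-subtracted. Retain mutants whose readthrough is near wild type, allowing for replicate spread and your induction range.

Your evidence is the smallest retained mutant that stays dark, ideally from both directions. A luminous mutant with a leaky truncation has a faulty terminator, whereas one with a tight truncation may misfold upstream.

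Tolerance is poorly mapped beyond one terminator, so follow your truncations. If none of the mutants qualifies, target the antiterminator's upstream strand while sparing the aptamer.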